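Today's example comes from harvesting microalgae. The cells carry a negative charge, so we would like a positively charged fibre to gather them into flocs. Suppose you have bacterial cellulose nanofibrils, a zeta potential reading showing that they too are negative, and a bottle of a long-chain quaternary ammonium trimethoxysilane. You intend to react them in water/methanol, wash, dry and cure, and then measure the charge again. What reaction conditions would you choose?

Most chemists would choose pH 4, but that can leave essentially no silane behind. Condensation is slow there, so the reagent probably leaves in the wash before heat can fix it. Instead, hydrolyse the silane for two hours at pH 8, add the fibrils, and stir at that pH for a day at room temperature. Only then wash, dry and cure. You pay for the lasting charge with some aggregates. Bacterial cellulose may behave differently from other fibrils, so rinse a portion with ethanol and confirm that its zeta potential stays positive.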